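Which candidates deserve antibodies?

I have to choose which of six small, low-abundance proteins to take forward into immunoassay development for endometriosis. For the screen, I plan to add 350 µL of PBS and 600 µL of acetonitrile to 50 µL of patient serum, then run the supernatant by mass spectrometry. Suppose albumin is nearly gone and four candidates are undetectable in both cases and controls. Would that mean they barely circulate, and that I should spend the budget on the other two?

I need to prepare the serum with water in place of PBS, and check recovery, before I strike anything off. My volumes amount to a twentyfold dilution at 60% acetonitrile. From water, most abundant protein precipitates under those conditions while small, scarce markers largely remain in the liquid. From PBS, the markers leave at lower solvent percentages. Four blanks could therefore mean four proteins in my pellet, and the missing albumin would tell me nothing about their fate.

I will spike a serum pool with all six intact proteins, since any one might behave unlike the rest, and split it between water and PBS. Both sets get an hour at 20 °C and 10 minutes at 12,000 × g. Then I will dry the supernatants and pellets, dissolve them in a common buffer, and measure albumin and each candidate.

A spike that survives only with water would show that my PBS blank was uninformative. If water loses it too, I will screen 45–70% acetonitrile in water. I will rank candidates for antibody funding only from a preparation that recovers them.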